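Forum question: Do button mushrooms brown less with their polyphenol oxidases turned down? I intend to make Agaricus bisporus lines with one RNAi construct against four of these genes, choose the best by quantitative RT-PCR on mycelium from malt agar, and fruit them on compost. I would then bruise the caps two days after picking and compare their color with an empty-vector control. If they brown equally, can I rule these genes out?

Best answer: Not from agar measurements. In Botrytis cinerea, an RNAi construct silences five xylanase genes in tomato-extract culture, yet two exceed wild-type expression in tomato leaves. Whether mushrooms behave similarly is unsettled, but an active oxidase could keep your caps browning.

Extract RNA from caps when you score color, using at least three biological replicates per line. Measure each of the four transcripts, normalize to stable reference genes, and compare with equally aged control caps. Never average the four together. If any escapes silencing, keep the family on your candidate list.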